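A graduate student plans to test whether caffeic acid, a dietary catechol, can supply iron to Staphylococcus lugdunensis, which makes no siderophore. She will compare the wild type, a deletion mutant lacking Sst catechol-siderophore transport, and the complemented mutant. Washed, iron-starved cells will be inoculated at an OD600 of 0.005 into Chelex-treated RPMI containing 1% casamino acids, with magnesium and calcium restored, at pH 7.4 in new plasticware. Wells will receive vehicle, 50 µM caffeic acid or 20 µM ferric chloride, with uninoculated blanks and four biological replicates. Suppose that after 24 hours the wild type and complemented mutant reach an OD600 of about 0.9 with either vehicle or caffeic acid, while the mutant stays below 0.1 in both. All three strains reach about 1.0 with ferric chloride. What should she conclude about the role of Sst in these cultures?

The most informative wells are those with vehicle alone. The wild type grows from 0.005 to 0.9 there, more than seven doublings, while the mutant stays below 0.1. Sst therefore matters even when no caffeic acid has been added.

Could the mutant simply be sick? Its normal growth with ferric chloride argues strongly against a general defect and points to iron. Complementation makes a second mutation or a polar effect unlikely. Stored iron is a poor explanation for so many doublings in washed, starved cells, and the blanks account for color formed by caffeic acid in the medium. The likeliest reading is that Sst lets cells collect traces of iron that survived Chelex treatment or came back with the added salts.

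But what is that iron bound to? Sst carries iron in complex with catechols, this species makes no siderophore, and she added no carrier to the vehicle wells. Something in the medium is therefore likely to be doing the job. RPMI and the restored salts are defined and include no catechol, whereas casamino acids are a crude casein hydrolysate that could contain catechol-like derivatives of tyrosine. Stripping metals with Chelex need not remove those.

My reading is that Sst is probably taking up iron on catechol-like compounds supplied by the casamino acids, though growth alone cannot establish their identity. This would also explain why caffeic acid seems to do nothing. The supposed control already has a carrier and reaches 0.9, against 1.0 with ample iron, so even a good second carrier would barely show. She can neither accept nor reject caffeic acid as an iron source yet.

She should substitute a defined amino acid mixture and confirm that the wild type now grows poorly unless iron is added. Rescue by caffeic acid in only the strains carrying Sst would then support her hypothesis.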